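Read a rat spleen stain hastily, and you will call every CD4-positive lymphocyte a T cell, as mouse work taught you. But in rats, most B cells of the region called the marginal zone carry CD4 too. Your count comes out high. Whenever a marker changes setting, it can acquire owners you never met.

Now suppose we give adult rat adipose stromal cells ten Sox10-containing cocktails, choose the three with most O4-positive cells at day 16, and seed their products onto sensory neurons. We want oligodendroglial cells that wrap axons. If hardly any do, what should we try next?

Before changing the neurons, notice that one imported label picked our winners. If other cells share it, we may have selected for making those cells.

O4 is our CD4, and our B cells are flat stromal cells that Sox10 alone has made O4-positive and proliferative, without fully converting them. We could have advanced incomplete cocktails and discarded a working one.

So rescreen all ten alongside vector-only and Sox10-only wells. Fix at four and six weeks, because converts first emerge at three to four. MBP, MOG, CNPase and O1 won't help, as the starting cells already have them. They lack myelin-associated glycoprotein, MAG, which happens to appear unusually early here. Rank by the percentage of small, branched, MAG-positive cells, and take those winners to the neurons.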